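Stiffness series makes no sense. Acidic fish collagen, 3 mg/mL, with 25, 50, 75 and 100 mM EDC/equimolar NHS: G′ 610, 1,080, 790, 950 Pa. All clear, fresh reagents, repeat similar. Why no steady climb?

Most likely it's the equimolar NHS. When acidic fish collagen is gelled directly, stiffness can stop tracking EDC dose at NHS:EDC ratios of 0.5 to 1. Drop the ratio to 0.1, where G′ should climb steadily from about 22 to 100 mM EDC and then level off. That window applies to tilapia collagen at your concentration, so check it with your stock.

Try 22, 50, 75 and 100 mM EDC with 2.2, 5, 7.5 and 10 mM NHS, with three independent mixes each. Keep salt constant and skip neutralizing buffer, which promotes cloudy fibrils. Don't go much lower, as 10 mM EDC is too little for a stable gel.

If the series is still irregular, look for something systematic in the preparation.

1. The pH may differ between doses, since this much reagent can shift it. Record it just after mixing and again at 30 minutes. If stiffness tracks pH, try 50 to 100 mM MES at pH 5 to 5.5, checking that the collagen stays dissolved, and recalibrate. If your stock is in acetic acid, acetate also consumes EDC and makes the effective dose uncertain, so dialyze into 1 mM HCl first.

2. Gelation may be starting during mixing. At high doses, pipetting or loading can break the forming network, even in a clear gel. Mix cold, cast promptly, keep addition volumes equal, and randomize the casting order. Run one time sweep at 75 mM. If G′ already exceeds G″ at the first reading, you are probably disturbing a gel that has begun to set.

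3. Measurement may be adding a pattern. Shrinkage, slip and compression all change apparent G′. Test at the same age with rough plates, about 1% strain and consistent loading. Until the collagen is crosslinked, stay at or below 25 °C for tilapia, or colder for cold-water collagen.

If the curve plateaus too early or you need a wider stiffness range, fix EDC near the start of the plateau and vary collagen from about 2 to 6 mg/mL.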